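Cutting partway into a hairpin can disable an RNA stability element, while removing the entire hairpin restores it. Possibly the remnant mispairs with the active core. The general danger is that a deletion leaves something obstructive behind, making the removed material seem more necessary than it is.

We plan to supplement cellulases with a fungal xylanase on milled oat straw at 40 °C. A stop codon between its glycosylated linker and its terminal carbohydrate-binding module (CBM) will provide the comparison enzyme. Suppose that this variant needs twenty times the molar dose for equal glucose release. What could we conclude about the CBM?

This cut also leaves part of an appendage, so loss and interference are confounded. The linker corresponds to the hairpin remnant and the catalytic domain to the RNA core, though no shared mechanism is implied. Twentyfold could overstate the benefit, because a leftover glycosylated linker can make an enzyme worse on biomass than its bare domain. Not every lab finds this, so test it:

1. Make both truncations, with and without linker, in the same host as the full-length enzyme.
2. End the shorter a few residues after the last catalytic helix, as a tight cut may reduce stability.
3. Confirm that all three melt well above 40 °C.
4. Titrate across a hundredfold molar range and interpolate equal-yield doses.
5. Report linker-retaining over bare-domain dose as the linker's effect, and bare-domain over full-length dose as the net benefit of CBM plus linker.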